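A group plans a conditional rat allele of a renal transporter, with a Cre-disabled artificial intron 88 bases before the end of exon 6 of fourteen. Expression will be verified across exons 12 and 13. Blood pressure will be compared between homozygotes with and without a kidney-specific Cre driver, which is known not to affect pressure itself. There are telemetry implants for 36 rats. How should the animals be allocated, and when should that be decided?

Model answer. An effect of Cre alone would ordinarily be the first concern, but this driver is known to leave pressure unchanged. The allocation depends more on the assumption that a gene carrying extra splice signals is a normal baseline. An introduced donor can pair with a native acceptor and delete the sequence between them, while measurements elsewhere on the RNA register nothing wrong.

Here the donor could join exon 7, omitting 88 coding bases. At an affected mouse locus, such skipping can involve part of the message before Cre and essentially all of it afterwards. If rats do likewise, the controls could be short of transporter despite passing the expression test, and the comparison could underestimate its contribution. More replicates would not remove that bias. Laboratories obtain mixed results with artificial introns, and the frequency of skipping is unknown, so this needs testing.

Allocation should follow a small RNA pilot. The site is sensible, since losing 88 bases shifts the frame, although an early stop should be confirmed before the line is made. In wild-type, unrecombined and recombined kidney, quantify the junction between those 88 bases and exon 7 alongside the distant junction, each as a percentage of wild type. A shortfall at the local junction supports skipping, and sequencing RT-PCR products from exon 5 to exons 7 and 8 should identify it. If the unrecombined allele proves normal, two groups of eighteen are defensible. If it is impaired or doubtful, use twelve wild types, twelve Cre-negative homozygotes and twelve Cre-positive homozygotes.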